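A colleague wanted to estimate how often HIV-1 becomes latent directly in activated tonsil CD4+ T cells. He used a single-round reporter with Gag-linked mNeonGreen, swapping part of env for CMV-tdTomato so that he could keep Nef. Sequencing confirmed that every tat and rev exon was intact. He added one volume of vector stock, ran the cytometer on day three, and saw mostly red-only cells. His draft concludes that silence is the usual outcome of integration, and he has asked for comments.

Rebuild the reporter with CMV-tdTomato beyond the second tat and rev coding exons, giving up Nef, before drawing this conclusion. The present site is inside the tat/rev intron, where a cassette can cut the spliced RNA by tenfold or more despite perfect exons. Scarce Tat weakens transcription, and scarce Rev limits export of the unspliced RNA encoding the green reporter. Both make cells look latent.

I suggest this order of work.

1. Put the cassette near the env/nef junction and disable env with its own internal deletion. Retain the splice sites, Rev response element, polypurine tract and 3′ LTR.
2. Transfect the old reporter, new reporter and parent side by side. Quantify spliced tat/rev by RT-qPCR, normalized to gag, then each transcript individually. A downstream cassette can also disturb their balance.
3. Replace the single volume with a dilution series. Larger inocula lower the latent fraction, probably because multiple proviruses contribute Tat. Calculate active fraction = double-positive cells / all tdTomato-positive cells, and plot it against total infection. Compare constructs only where their ranges overlap, using Deming regression because both axes are measured with error.
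4. Continue sampling past day five. Many cells that are dark on day three may simply be slow to turn on.
5. Add Tat and Rev separately in trans. If they are limiting, Tat should raise the active fraction and flatten the dose curve, while Rev should mainly restore green signal after stimulation.
6. Test PMA with ionomycin. A poor response together with low tat/rev RNA suggests a defective construct. Rescue after adding a histone deacetylase inhibitor would not clear it, since that combination can bypass much of a Tat shortage.

The evidence covers few constructs and other laboratories' findings are mixed, so let these checks decide. Intron length and promoter interference have not been disentangled, which leaves a size-matched insert unproven. Nef loss might also matter in primary cells. If he needs Nef, he should validate that design against its parent first.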